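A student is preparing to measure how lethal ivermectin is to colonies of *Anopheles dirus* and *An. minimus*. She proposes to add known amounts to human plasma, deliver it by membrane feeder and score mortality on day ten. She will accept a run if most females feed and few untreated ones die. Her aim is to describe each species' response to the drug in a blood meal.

Replace the plasma with fresh whole blood before changing anything else. These questions explain why and how.

**1. What would plasma get wrong, and would her acceptance rules catch it?**

At matched concentrations near the LC50, it understates the kill in *An. dirus* and overstates it in *An. minimus*. Her runs could pass regardless, because willingness to feed and untreated survival are much the same on both meals.

**2. How should she make up the meals?**

She should dilute her DMSO stock with human AB-positive plasma in amber glass, then combine one part with 99 parts fresh blood. A 150 nM working solution yields a 1.5 nM meal. The blood must not come from the freezer, since most *An. dirus* and nearly all *An. minimus* refuse previously frozen blood.

**3. Could she calibrate plasma in *An. dirus* and use that factor for both?**

No. That factor would raise the estimated kill in *An. minimus*, where plasma already gives too high a figure. Any calibration belongs to the species tested. She should feed fresh blood to both colonies.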